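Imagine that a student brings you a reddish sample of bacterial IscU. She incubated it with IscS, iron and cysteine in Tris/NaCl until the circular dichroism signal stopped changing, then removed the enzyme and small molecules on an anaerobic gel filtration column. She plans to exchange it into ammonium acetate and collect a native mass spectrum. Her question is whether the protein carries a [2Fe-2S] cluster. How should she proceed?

A spray buffer can distort an enzyme's rate only if the enzyme is working in that buffer. That happens when you follow cluster assembly live in the infusion syringe. Acetate inhibits the IscS-driven reaction, so there you would choose 200 mM ammonium formate at pH 8.0 and compare it optically with Tris/NaCl.

Now look at where her cluster was made. It formed in Tris, the reaction finished, and the enzyme was taken away. There is no catalysis left for acetate to slow, and she is asking only for a mass. Ammonium acetate is the right choice.

She should exchange the sample into deoxygenated acetate, keep air out during transfer and spray with gentle source settings so that the cluster stays attached. She then deconvolutes the spectrum and looks for a species about 174 to 176 daltons heavier than the unoccupied protein. If the assignment is ambiguous, a batch made with iron-57 should move that peak up by about two daltons. Tell her to go ahead as she planned.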